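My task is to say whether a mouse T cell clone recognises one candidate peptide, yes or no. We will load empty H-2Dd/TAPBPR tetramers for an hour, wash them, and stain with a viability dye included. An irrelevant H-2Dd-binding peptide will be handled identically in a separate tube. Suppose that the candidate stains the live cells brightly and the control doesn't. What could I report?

Dead cells soak up tetramer, but the dye lets me exclude them.

I do notice a short incubation in which a ligand has to dislodge its predecessor. Slow handovers leave some sites unconverted, and washing doesn't clear the protein still bound to them. With H-2Dd, an hour leaves TAPBPR behind and raises the staining EC50 about 2.5-fold. For measuring potency or pooling reagents, I would need overnight loading at 4 °C with tenfold peptide, and a gel free of the chaperone.

Our tetramers will very likely carry some. But incomplete loading weakens a specific signal, so it could only cast doubt on a negative. Stickiness from TAPBPR would show in the control too, and separate tubes cannot trade peptides. Bright staining that depends on the candidate therefore answers the question. I would keep the one-hour preparation and report that the clone recognises this peptide on H-2Dd.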